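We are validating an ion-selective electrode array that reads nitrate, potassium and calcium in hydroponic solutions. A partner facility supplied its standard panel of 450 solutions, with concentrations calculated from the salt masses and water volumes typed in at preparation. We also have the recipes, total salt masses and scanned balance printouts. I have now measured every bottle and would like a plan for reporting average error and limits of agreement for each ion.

Begin with the preparation records, before opening your readings. Each reference is a sum of contributions from recorded salts, so one mistyped potassium nitrate mass corrupts both potassium and nitrate while leaving calcium untouched. Direct scoring would blame the electrodes for that entry.

Very few entries are needed to do damage. With k of n references overstated by a large amount E, mean absolute error gains roughly kE/n, while a residual standard deviation s becomes roughly sqrt(s² + kE²/n). Because E is squared, your agreement limits are especially exposed.

First, list the quartiles, standard deviation, minimum and maximum for each ion in each part of the panel. Flag physically impossible values, such as more salt than could dissolve.

Second, compare each salt mass with the usual amount for that recipe and volume. Confirm that the masses sum to the recorded total. Do this for ordinary-looking bottles too, since a sensible total can sit beside a corrupt component.

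Third, check flagged entries against the printouts. Amend only what independent evidence supports, and recalculate every ion concentration for that bottle. Retain solutions that really were concentrated. Leave unrecoverable records out of the amended table, and document every change.

Fourth, compare the same readings with the supplied and amended tables. For d = reading − reference, calculate MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and Bland–Altman limits = mean(d) ± 1.96 × SD(d). Recalculate the reference mean for each table.

Fifth, plot differences against pair means and examine any isolated points. A large difference could be real electrode interference, so it cannot justify exclusion by itself.

Finally, publish both sets of results with counts of amendments and exclusions. The supplied values allow comparison with other users of the panel, and the amended ones better describe your array. How much they differ depends on the mistakes present. A clean panel needs only one analysis.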